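A perturbation that alters how a readout is generated can seem to alter the process behind it.

Consider spinal injury in mice lacking alpha-synuclein. They can retain more nerve fibres than controls and yet walk worse, probably because dopamine drive to the surviving circuits is weak. Protection has to be judged separately, in tissue sections.

Consider also nematodes missing two RNA regulators. Their germ cells begin meiosis, but its usual marker is undetectable, and other signs are needed to recognise entry. The cause is unknown, so this case shares only the pattern of a misleading proxy.

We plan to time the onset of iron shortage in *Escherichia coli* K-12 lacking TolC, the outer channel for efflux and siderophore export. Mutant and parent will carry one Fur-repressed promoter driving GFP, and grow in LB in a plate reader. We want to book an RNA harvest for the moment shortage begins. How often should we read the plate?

The schedule rests on one proxy in broadly disturbed cells, where a change in its production could pass for the event being timed.

| Role | Mice | Worms | Bacteria |
|---|---|---|---|
| Missing component | Alpha-synuclein | RNA regulators | TolC |
| Question | Fibre survival | Meiotic entry | Iron shortage |
| Proxy | Walking | One stain | One promoter |

If envelope stress induces this promoter, frequent readings would time the wrong event and misplace the harvest.

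That is a suspicion in *E. coli*, but it has a firm precedent. In efflux-deficient *Vibrio cholerae* in LB, CpxR elevates the Fur target *hutA* while other targets remain flat. Iron addition cannot distinguish stress from shortage there, because it turns Cpx off, as does eliminating siderophore synthesis.

Before booking, check which regulators control your promoter. Then pilot several Fur targets from separate operons, perhaps every 20 minutes, in both strains and their *cpxR* deletions. Schedule the harvest around a coordinated rise that persists without CpxR, if one appears.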